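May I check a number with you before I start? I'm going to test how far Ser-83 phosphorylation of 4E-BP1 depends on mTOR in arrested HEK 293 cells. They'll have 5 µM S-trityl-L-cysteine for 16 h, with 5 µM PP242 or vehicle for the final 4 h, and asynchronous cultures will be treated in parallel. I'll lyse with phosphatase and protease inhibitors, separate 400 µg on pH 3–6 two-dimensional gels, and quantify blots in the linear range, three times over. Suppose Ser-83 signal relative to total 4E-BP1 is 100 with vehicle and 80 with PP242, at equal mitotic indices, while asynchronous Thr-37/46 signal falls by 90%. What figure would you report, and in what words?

Let's compare doses and times. PP242 at 5 µM is well above what normally inhibits cellular mTOR, and the 90% fall at Thr-37/46 confirms that it works, so inadequate inhibition is unlikely to explain the remaining signal.

Roughly three quarters of our arrested cells will have entered mitosis before PP242 arrives, so could we be seeing old phosphate? That would require a half-life of roughly twelve hours or more. Mitosis suppresses some phosphatases, but such stability on an exposed, disordered protein is less likely than continued phosphorylation by CDK1, which is active throughout arrest and known to target Ser-83. Adding PP242 before mitotic entry would separately test any role in establishing the mark.

Prolonged arrest might also exaggerate phosphorylation relative to a normal mitosis of about an hour. However, both arms share that arrest, their mitotic indices match, and arrested cells are our stated subject.

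We would report a 20% reduction, with its uncertainty: “In STLC-arrested HEK 293 cells, Ser-83 phosphorylation was largely resistant to mTOR inhibition, retaining 80% of the vehicle signal relative to total 4E-BP1 after 4 h of PP242, which reduced Thr-37/46 phosphorylation by 90% in asynchronous cells.”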